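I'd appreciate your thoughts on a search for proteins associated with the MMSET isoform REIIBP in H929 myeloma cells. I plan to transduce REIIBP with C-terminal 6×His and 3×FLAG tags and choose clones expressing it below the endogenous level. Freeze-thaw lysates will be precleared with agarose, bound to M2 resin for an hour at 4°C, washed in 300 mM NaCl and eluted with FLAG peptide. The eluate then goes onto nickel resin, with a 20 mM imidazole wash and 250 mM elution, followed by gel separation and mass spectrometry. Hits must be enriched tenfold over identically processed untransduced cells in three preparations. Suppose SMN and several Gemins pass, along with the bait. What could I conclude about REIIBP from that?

Let's start with what the mass spectrometer sees, which is anything that survives both resins. If REIIBP had no association with SMN, how could SMN get there? M2 resin does collect background proteins, including methylosome components and sometimes SMN-related material, and nickel collects histidine-rich proteins. But untransduced lysate meets the same resins, so those binders should appear on both sides. We would expect ratios near one, and we have at least tenfold, three times, after two different specific elutions.

Could the tags themselves recruit the complex? Untransduced cells don't formally exclude that, but we would need these short peptides to hold SMN through 300 mM salt and two captures, while also engaging the resins. That is unlikely. Expression-driven binding is also a weak explanation: with tagged protein below the endogenous level, total REIIBP has risen less than twofold.

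Then we ask what is touching what. SMN and the Gemins form a stable assembly, so one contact could bring them all along, and a protein or RNA could provide the bridge. The salt wash argues against loose sticking, but it doesn't establish direct binding.

So we can conclude that REIIBP specifically associates with the SMN complex in H929 extracts, at near-physiological expression, and that this probably reflects the native protein. Recovering several subunits supports association with the complex itself. Reciprocal immunoprecipitation of endogenous proteins, with and without RNase, is the natural next step. We haven't yet identified the contacting subunit or shown an effect on snRNP assembly or splicing.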